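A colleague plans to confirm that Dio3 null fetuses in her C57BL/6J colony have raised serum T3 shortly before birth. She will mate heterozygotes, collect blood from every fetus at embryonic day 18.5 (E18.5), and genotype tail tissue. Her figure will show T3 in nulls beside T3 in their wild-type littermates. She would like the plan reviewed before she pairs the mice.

The control group deserves a moment's thought, because wild-type littermates in this cross are not normal in every respect. Around E14.5, all three genotypes are similarly underweight compared with fetuses of wild-type parents, and some wild types have palate or heart defects. A project on fetal growth or malformations would therefore need concurrent wild-type × wild-type matings, matched for colony, age and parity, with their offspring kept as a separate group.

Her endpoint, however, is serum T3 at E18.5. At that age the nulls' T3 stands above that of their wild-type littermates, so her comparison detects the rise she wants to confirm. Whatever makes the littermates small earlier in gestation, they are the right control for this effect of a fetus's own genotype.

She can proceed as follows.

1. Pair the heterozygotes, check for plugs each morning, and count noon on the day of the plug as E0.5.
2. Collect several litters at E18.5, at a consistent time of day. Nulls and wild types are each expected to make up a quarter of conceptions, so allow for litters that lack one of them.
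3. Take blood and tail tissue from each fetus, recording its litter. If the assay requires pooled serum, pool only within one genotype and one litter.
4. Measure T3 in coded samples, placing littermates in the same assay run.
5. For each litter containing both genotypes, subtract the wild-type mean from the null mean. Report the average difference and its confidence interval, using the number of those litters as the sample size.
6. Describe the result as serum T3 in nulls relative to wild-type littermates.

An additional cross would use more animals without being needed for her answer. The plan is approved with the littermate controls she proposed.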